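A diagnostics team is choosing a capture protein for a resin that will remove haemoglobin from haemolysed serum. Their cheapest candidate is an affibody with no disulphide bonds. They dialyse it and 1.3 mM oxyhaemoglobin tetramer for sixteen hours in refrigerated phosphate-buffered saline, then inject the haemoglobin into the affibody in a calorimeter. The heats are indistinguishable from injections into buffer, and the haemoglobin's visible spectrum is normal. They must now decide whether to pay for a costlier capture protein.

Repeat the measurement with fresh proteins protected by 1 mM β-mercaptoethanol during dialysis before making any purchasing decision.

**1. Why can the existing result not disqualify the affibody?**

Above roughly 1 mM tetramer, a night without reductant can leave oxyhaemoglobin and its partner unable to interact, even at 4 °C. Low-micromolar binding can vanish entirely. The likely explanation is that autoxidation releases superoxide and peroxide, which attack residues at the interface. A visible spectrum describes the haem and misses such side-chain damage. Adding reductant to the old tubes may not repair it.

**2. How should the team obtain a trustworthy measurement?**

They should dialyse both new preparations overnight at 4 °C against excess saline buffer of the same recipe, freshly supplemented with 70 μL of neat β-mercaptoethanol per litre, and keep the dialysate for dilutions and blanks. They then inject 2 μL portions of 1.3 mM tetramer into 130–200 μM affibody at 25 °C. A full haemoglobin-into-dialysate run must be subtracted, because tetramers dissociate on dilution and contribute heat. One affibody per αβ dimer would give 0.5 tetramers per affibody.

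As a cross-check, they should gel-filter fresh proteins into the same buffer and promptly inject 600–800 μM affibody into 20–40 μM haemoglobin, subtracting an affibody-into-buffer run. This can work without reductant, although solubility may prevent saturation. The two affinities should agree approximately.

**3. What would justify buying the alternative?**

The team needs weak or absent binding with haemoglobin that demonstrably works. The reductant advice rests on limited observations, without direct measurement of oxidation, so they should test a known binder against both stocks. If it recognises only the protected one, handling spoiled the original. If the affibody remains silent with working haemoglobin, they should change the temperature to check for near-zero enthalpy, then confirm by pull-down or NMR, since weak binding can hide beneath the dissociation background.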